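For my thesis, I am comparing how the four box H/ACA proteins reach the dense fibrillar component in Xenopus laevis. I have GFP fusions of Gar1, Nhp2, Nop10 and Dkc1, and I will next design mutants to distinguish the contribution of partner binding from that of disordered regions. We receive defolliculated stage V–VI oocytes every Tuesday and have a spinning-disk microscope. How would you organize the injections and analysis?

The usual approach is to put everything into oocytes for their large nucleoli, but that only tests whether new protein can join a finished structure. Expect Gar1 and Nhp2 to accumulate, while Dkc1 and Nop10 may show no enrichment despite being true residents. Their places in the complex's core are probably occupied and seldom vacated.

1. Choose the system for each subunit, since this matters most. Use oocytes for Gar1 and Nhp2. Use embryos for Dkc1, which does accumulate there. Pilot Nop10 in both. Evidence for the oocyte failures is limited and qualitative, and embryo success is known only for Dkc1.

2. Run full-length fusions first, with Gar1 as the positive control in each system. Without wild-type accumulation, you cannot score a loss of targeting.

3. Give embryos 100–500 pg of mRNA at the one- or two-cell stage, titrating to the lowest clearly visible dose. Image the next day, once gastrulation is over.

4. Give oocytes about 1 ng, wait one to three days, and isolate nuclei under oil. If nucleoplasmic fluorescence hides the nucleoli, isolate others in oocyte Ringer's solution and allow 20 minutes for soluble protein to escape.

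5. Quantify only unwashed nuclei, dividing nucleolar by nucleoplasmic intensity after background subtraction. Values around one or lower mean no enrichment. When an intact, nuclear fusion fails in oocytes and Gar1 works, move it to embryos before altering the tag. A higher dose is unlikely to help.

6. Make binding-site mutations and disordered-region deletions separately, keeping the deletions clear of binding sites. Expect partner binding to matter for Gar1 and Nhp2, and the disordered N terminus of Gar1 to matter little, although endogenous protein may mask a deletion's effect.

7. Test whether poorly enriched mutants can still enter the compartment. Swap their GFP for a red tag, attach an anti-GFP nanobody, and look for recruitment by GFP-fibrillarin.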